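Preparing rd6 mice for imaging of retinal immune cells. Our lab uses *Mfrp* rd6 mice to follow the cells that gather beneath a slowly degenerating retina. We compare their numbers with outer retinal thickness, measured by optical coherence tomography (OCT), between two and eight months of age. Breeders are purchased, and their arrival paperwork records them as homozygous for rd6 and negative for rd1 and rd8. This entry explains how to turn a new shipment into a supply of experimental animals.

1. Before pairing, add *Pde6b* rd10 to each founder's rd6, rd1 and rd8 tests. Purchased rd6 stock can carry it, and the rd1 assay examines exon 7, whereas rd10 lies in exon 13.
2. Amplify exon 13 and Sanger sequence c.1678C>T. On the coding strand, C alone is wild-type, overlapping C and T indicate a carrier, and T alone indicates a homozygote. Inspection cannot replace this, because carriers show no detachment.
3. Pair only rd6 homozygotes that are wild-type at the other three sites. Two carriers yield about one-quarter rd10 homozygotes, whose outer nuclear layer disappears by six weeks, before our cell counts begin.
4. Replace carriers, or cross them to noncarriers and retain clean rd6 homozygotes. Archive DNA and test every import so that the allele cannot return unnoticed.
5. Scan first litters by OCT at four and six weeks, and watch later generations. Severe thinning or detachment in a subset can reveal mutations the panel omits.

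The evidence comes from one colony, so only testing will tell you about your shipment.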